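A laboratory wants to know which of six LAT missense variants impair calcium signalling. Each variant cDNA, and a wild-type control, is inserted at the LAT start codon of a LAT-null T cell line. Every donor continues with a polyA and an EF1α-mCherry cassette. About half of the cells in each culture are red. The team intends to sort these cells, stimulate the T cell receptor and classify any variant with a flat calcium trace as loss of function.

Confirm LAT protein in the wild-type knock-in before classifying any variant.

**1. Why is sorting red cells insufficient?**

The mCherry has its own promoter and shows only that the donor is present. That promoter may silence the upstream cDNA despite the polyA, so even harmless variants could give flat traces. This failure has been seen only in narrow circumstances, and its mechanism is unconfirmed, so it needs testing at LAT.

**2. How should the team test it?**

They should stain the wild-type knock-in for LAT alongside parental, unedited null and donor-only cells. The background-corrected LAT-positive fraction divided by the red fraction should be near one, with intensity like that of parental cells. A low ratio calls for junction PCR with one primer outside the homology arm.

**3. What if integration is frequent and correct, but LAT is missing?**

Further sorting cannot help. They should rebuild all seven donors as cDNA without a stop codon, P2A, mCherry, WPRE and polyA, omitting the internal promoter. Variants become interpretable once the wild-type donor restores both protein and calcium flux.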